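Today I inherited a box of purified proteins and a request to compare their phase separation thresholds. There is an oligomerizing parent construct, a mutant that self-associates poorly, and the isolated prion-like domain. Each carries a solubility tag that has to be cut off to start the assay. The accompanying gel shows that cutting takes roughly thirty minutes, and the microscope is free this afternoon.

I really need the microscope tomorrow. The gel tells me when the tags are gone, but the two weak constructs might take another 10 to 12 hours to produce droplets. If I scored them today, I could inflate their thresholds or wrongly decide that they cannot condense. An empty field this afternoon would not even justify a "greater than" sign.

I'll concentrate those two while they are still tagged, aiming for at least 300 µM at the top of each series. This evening I'll add protease, close the chambers straight away against evaporation, and leave them at a controlled temperature, checking digestion in spare aliquots. All three constructs get scored in one session once at least 12 hours have passed.

I don't know that half a day is enough for these particular proteins, so I'll book a second session at 24 hours. Newly positive dilutions will mean waiting longer. After making sure I am seeing round droplets, I'll write down the last clear and first positive concentrations as each apparent threshold's limits, noting buffer, temperature and elapsed time.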